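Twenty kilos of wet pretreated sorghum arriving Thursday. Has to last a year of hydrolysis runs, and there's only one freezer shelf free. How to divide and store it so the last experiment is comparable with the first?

Mix the whole lot once, pack it into single-use portions on Thursday, and freeze it wet at -20 °C. Drying collapses pores and lowers digestibility. Twenty kilos needs roughly 25 to 40 litres, so measure the shelf first.

- Keep it cold, and homogenise by coning and quartering on clean plastic, mixing any drained liquid back in. If you plan to wash it, do the whole batch now.
- Fill each bag with small scoops from across the pile. About 200 to 500 g suits most runs. Expel the air, seal, number and weigh.
- Freeze the bags flat and spread out before stacking, borrowing space overnight if possible.
- Sample five bags across the filling order for dry matter and composition, and reserve several more as references.
- Thaw sealed at 4 °C overnight, knead the liquid back in, and remeasure dry matter for dosing. Don't refreeze.

If it won't fit, press it to 35 to 40% solids before mixing, freezing some liquor if your runs need it. Otherwise, freeze what the year requires plus 30%, and air-dry the surplus for method development.

Run a standard hydrolysis at the start and every two or three months, with an Avicel control to separate enzyme decay from substrate drift. Use frozen and thawed material even for the first experiment, so every run has the same history.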